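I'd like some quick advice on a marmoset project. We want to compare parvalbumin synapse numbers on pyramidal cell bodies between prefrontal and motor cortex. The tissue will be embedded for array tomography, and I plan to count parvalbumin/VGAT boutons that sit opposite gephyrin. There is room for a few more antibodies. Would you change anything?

Add GAD, synapsin and GABA-A α1. In mouse somatosensory cortex, requiring gephyrin misses roughly a fifth to a third of inhibitory synapses on pyramidal somata. Results vary across labs, and marmosets need their own test. In both areas, pick synapses blind to gephyrin, using a practical though unbenchmarked rule: GAD, VGAT and synapsin on at least two consecutive sections, with α1 alongside on one or more. Then score parvalbumin and gephyrin. Keep your plan if nearly all parvalbumin synapses are positive, well above chance. If the negatives hold up at high resolution, count them too.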